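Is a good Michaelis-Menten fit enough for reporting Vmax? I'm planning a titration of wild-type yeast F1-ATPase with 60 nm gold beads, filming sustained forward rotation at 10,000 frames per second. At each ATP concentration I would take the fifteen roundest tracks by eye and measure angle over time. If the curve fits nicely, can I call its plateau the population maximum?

Use power spectra instead. In exactly this assay, your approach gives a plateau about 20% lower than spectral selection and measurement, despite a good fit and similar Km.

Track everything, including blobs, then drop pairs and tracks that switch beads. Take the two-sided spectrum of x + iy. Keep beads whose forward power clearly exceeds reverse power above the drift range, using a no-ATP control to gauge false positives. Fit a Gaussian to that excess and read speed from its center. Absolute accuracy remains unproven, but precision improves, so build your curve from those speeds.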